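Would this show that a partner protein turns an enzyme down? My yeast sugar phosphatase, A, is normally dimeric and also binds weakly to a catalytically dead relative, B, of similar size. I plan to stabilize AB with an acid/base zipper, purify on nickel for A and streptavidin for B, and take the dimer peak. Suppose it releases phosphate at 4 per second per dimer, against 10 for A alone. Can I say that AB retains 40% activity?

That reading would fit pure AB with 40% activity, but it would equally fit completely inactive AB in a pool containing 40% AA. You need the composition to choose between them.

Two tags and a zipper don't guarantee purity. With EGF-bound, kinase-deleted EGFR/HER2, homodimers of EGFR can be about half the dimer particles in cryo-EM after comparable purification. That proportion can't be transferred to your phosphatase, but A pairs with itself, so check for the same problem.

1. Split a sample of the actual assay pool between excess resin that captures only B and blank resin.

2. Blot both unbound fractions for A and B. If A is removed along with B but flows through the blank, there is little separate AA. If B remains, repeat with more resin.

3. If B is gone and plenty of A remains, run that material on gel filtration to distinguish AA from free A. Bear in mind that AB falling apart during capture could produce either.

4. Use quantitative mass spectrometry on the starting pool to find R, the moles of A per mole of B. Provided it holds only AA and AB, the heterodimer fraction is f = 2/(R + 1).

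5. Assay AA with matching buffer, substrate, temperature and protein concentration.

6. If the two species work independently, calculate k_AB = [k_obs − (1 − f) × k_AA]/f, keeping all rates per dimer.

With your supposed rates, R = 1 would give f = 1 and k_AB = 4 per second. R = 1.5 would give f = 0.8 and k_AB = 2.5. At R of about 2.33, f would be 0.6, and AA would explain all the activity. A modest excess of A thus separates a partner that slows the enzyme from one that switches it off.

Describe 4 per second as the preparation's rate, and base your claim about B on the corrected value.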